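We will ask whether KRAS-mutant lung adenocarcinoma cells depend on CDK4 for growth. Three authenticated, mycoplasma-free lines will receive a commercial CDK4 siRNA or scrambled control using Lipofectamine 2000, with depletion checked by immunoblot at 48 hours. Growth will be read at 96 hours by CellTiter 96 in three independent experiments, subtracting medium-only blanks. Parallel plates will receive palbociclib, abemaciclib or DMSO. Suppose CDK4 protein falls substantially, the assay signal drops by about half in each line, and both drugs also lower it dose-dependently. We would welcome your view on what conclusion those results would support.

Had this experiment produced a false conclusion despite good controls, the first suspect would be the single siRNA. The immunoblot confirms CDK4 loss, but neither it nor the scrambled control reveals silencing of other transcripts. Such effects can halve growth and recur across lines. Here, however, two drugs acting independently of RNA interference give the same result. For CDK4 to be irrelevant, the siRNA would have to act off target while both drugs worked through CDK6 or other targets. That coincidence is unlikely if the drugs act at selective, roughly submicromolar concentrations. Off-target silencing might alter the size of the effect, but is unlikely to explain it all.

The other unseen step is converting tetrazolium reduction into cell number. Cells arrested by CDK4 inhibition often keep enlarging and remain metabolically active, so signal per cell can rise. This could be substantial over four days, but it would understate the loss of proliferation. It would not create the observed fall.

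The results would support the conclusion that CDK4 is needed for full growth of these three lines in culture, with the knockdown implicating CDK4 specifically and the CDK4/6 inhibitors corroborating it. The halved signal should be reported as reduced viable-cell metabolic signal, since it does not establish killing or an exact cell count. An siRNA-resistant rescue would strengthen the attribution, while any claim that KRAS mutation causes the dependence would require a matched comparison without mutant KRAS.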